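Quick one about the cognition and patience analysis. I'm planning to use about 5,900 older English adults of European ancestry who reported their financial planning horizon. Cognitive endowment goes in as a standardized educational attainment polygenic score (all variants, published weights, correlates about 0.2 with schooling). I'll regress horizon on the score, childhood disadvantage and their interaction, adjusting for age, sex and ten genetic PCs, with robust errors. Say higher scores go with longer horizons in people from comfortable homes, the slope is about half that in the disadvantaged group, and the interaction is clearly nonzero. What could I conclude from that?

Your score does more than index cognition, since its weights capture anything that predicts schooling, including personality. For neuroticism or openness to produce this pattern, though, they would need to carry most of the score's association with horizon, and do so differently by background. Their overlap with the score is modest, so they are unlikely to explain a halved slope. The broader noncognitive component is substantial, which limits how specifically you can name the mechanism, but it doesn't make the interaction spurious.

The horizon question also does more than measure patience, because it reflects money and health, and its categories can compress differences. A floor would need heavy bunching of disadvantaged respondents in the shortest category to halve the slope. That seems unlikely to be the whole explanation, and an ordinal fit would show it.

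You could conclude that, in this population, education-linked genetic propensity predicts longer planning horizons, about half as strongly after childhood disadvantage. That is consistent with disadvantage limiting how cognitive endowment translates into forward planning, though it establishes neither causation nor a purely cognitive route. Report it as an education-score interaction. If you want the narrower cognitive claim, check that it persists with a cognitive-performance score.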